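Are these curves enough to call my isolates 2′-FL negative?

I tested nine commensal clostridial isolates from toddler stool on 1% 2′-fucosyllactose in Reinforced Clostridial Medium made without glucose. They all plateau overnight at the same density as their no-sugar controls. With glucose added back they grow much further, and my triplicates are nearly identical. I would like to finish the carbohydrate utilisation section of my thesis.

Curves like these arise when cells grow on the broth's own nutrients and gain nothing from the added sugar. Either they cannot use it, or they do not use it in that broth. Glucose cannot distinguish these cases, because 2′-FL takes additional enzymes or transporters. At least one clostridial species looks negative in your medium but consumes 2′-FL in yeast-Casitone, though how widely this happens is unclear.

Repeat in both media for 48 hours, each with no-sugar, glucose, uninoculated and known-user controls. Compare curve areas and organic acids within each medium. Crucially, run every supernatant on thin-layer chromatography with 2′-FL, lactose and fucose standards.

Call an isolate positive if sugar loss comes with added growth or acids, and name the medium. If the sugar survives in both while your known user removes it, report "use not detected". Your current result is undetermined.

Before trying other broths, examine any GH95 fucosidase gene. It suggests a medium effect mainly when its product has a signal peptide or the isolate also encodes a fucosyllactose transporter.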